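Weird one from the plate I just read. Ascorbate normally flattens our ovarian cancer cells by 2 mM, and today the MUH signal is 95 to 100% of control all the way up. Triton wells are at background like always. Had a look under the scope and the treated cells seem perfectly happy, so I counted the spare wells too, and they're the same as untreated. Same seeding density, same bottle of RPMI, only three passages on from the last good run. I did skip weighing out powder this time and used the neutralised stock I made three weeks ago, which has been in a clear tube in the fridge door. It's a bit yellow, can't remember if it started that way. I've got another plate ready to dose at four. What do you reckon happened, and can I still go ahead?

Your stock has almost certainly oxidised, so yes, go ahead at four with a fresh one. Neutralised ascorbate degrades with air, light and trace metals, and yellowing is typical. Killing depends on it generating hydrogen peroxide in the medium, which spent stock can't do. Your counts show the MUH assay read correctly.

Just before dosing, make 100 mM stock using 17.6 mg/mL ascorbic acid, brought to about pH 7 with NaOH before making up to volume. Sodium ascorbate at 19.8 mg/mL saves neutralising. Filter it, wrap it in foil, keep it on ice, and dilute into medium at the last moment.

Run your usual curve, plus a few wells of the old stock at a nominal 2 mM. If only the fresh stock kills, you have your answer. For a check before four, dilute both to a nominal 50 µM in PBS and immediately read at 265 nm in a UV-compatible cuvette. Fresh should give about 0.7 over 1 cm, and the old much less.

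If fresh stock also fails, look for something removing peroxide, particularly added pyruvate or a new serum lot with more catalase activity. A spare row of hydrogen peroxide at 25 to 400 µM today would help, since poor killing there too points to the medium or cells. From here on, preweighed dry aliquots will save you the same time safely.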